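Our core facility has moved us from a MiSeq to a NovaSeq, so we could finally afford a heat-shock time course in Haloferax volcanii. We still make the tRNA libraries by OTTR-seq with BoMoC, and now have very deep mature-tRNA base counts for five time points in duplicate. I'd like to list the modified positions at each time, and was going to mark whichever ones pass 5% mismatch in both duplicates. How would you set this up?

Changing sequencers leaves the errors made during reverse transcription in place. Background at G and C often tops 5%, so unmodified sites drifting across that value could look like a heat response. Duplicates share the bias, and extra depth only makes it easier to declare significant.

1. In every library, find the 75th-percentile mismatch rate for each reference base. Test sites against the matching value and apply Benjamini–Hochberg correction.
2. Mark a site high-confidence when adjusted p is below 0.05 and **a G or C exceeds 10%, or an A or U exceeds 5%**. This is the essential change to your plan.
3. Track other significant sites as moderate-confidence, and remove recurring shadows near strong signals or in short repeats.
4. View each base's rates on a log axis at every time point. The cutoffs are only empirical starting values, so raise any that sit within the bulk of the background, then hold them constant across the series.

Show the underlying rates alongside the calls, since narrowly crossing a cutoff is weak evidence of change.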